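Does treating candidates identically make a comparison fair? A mass spectrometer identifies peptides by smashing them into fragments. Some highly charged peptides respond best at about half the default energy, so the standard setting makes them seem hard to detect.

Likewise, a solvent rich in DMSO suits greasy iridium photocatalysts but speeds the breakdown of a competitor, deazaflavin, which performs better in water. Each score partly measures how well the setting fits the candidate.

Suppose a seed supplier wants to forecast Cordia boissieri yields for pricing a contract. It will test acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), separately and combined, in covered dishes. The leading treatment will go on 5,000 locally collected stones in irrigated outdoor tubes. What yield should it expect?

This forecast carries a score out of the conditions that produced it, where the leader may lose its advantage. The dish is the default energy or shared solvent, and it flatters GA alone, perhaps because nothing washes away. Limited evidence suggests nearly half will germinate in dishes, but only about a tenth will emerge outdoors. The supplier would promise far too many plants.

The order can reverse in draining soil, where acid, GA and IBA together give roughly half, despite IBA looking harmful in dishes. Keep every step until the combination has been compared with simpler treatments and untreated seed in the actual tubes. Scarify in 95% sulfuric acid for 120 minutes, neutralize, wash and dry. Follow with 24 hours in 100 mg/L GA, drying, and 3% IBA powder. Price the contract on seedling counts taken over at least two months.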